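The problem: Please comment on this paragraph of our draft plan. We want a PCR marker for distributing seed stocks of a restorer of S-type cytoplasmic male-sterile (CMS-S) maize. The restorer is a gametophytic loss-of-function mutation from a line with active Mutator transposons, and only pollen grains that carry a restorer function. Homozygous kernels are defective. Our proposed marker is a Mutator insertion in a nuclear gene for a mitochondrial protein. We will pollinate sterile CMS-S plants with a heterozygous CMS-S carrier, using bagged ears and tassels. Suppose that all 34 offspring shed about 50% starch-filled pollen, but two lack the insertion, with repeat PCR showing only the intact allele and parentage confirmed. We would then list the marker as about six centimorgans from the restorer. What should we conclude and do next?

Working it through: Your arithmetic is right, since two in 34 is about six centimorgans, with an interval of roughly one to twenty. However, it assumes that both exceptions carry the original restorer. This cross selects for any restorer at all, so fertility alone cannot establish that.

Several alternatives fall away. Bagging and confirmed parentage dispose of stray pollen, and cytoplasmic reversion should give nearly full pollen fertility instead of 50%. Germinal Mutator excision is, as I know the system, very rare, and restoring the gene would also abolish restoration. A second unlinked restorer throughout the father would give him 75% filled pollen and leave about eleven offspring without the marker, which fits poorly with two.

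A new restorer arising in part of the tassel is harder to dismiss. Independent mutations at perhaps one per ten thousand gametes would not suffice, because half the pollen already works and selection enriches them only twofold. But one early event can supply many grains. A sector covering an eighth of the tassel would yield about 6% offspring without the marker, each shedding 50% good pollen. Active Mutator makes this credible, particularly as loss of many different mitochondrial functions can restore CMS-S. A deletion at the insertion that removes a primer site would also fit, because PCR would then see only the maternal intact allele.

Your insertion could therefore be the causal mutation, with no recombination at all. I cannot confidently rank these explanations against crossing over, but the kernel defect gives you a direct test. Self both exceptions and cross each with a verified carrier of the original restorer. Because only restoring pollen functions, allelic mutations should give about half defective kernels in that cross. A different gene should give essentially normal kernels, even if selfing gives defective ones. If an exception proves allelic, check the candidate locus for a deletion before counting it as a recombinant.

For now, write that the insertion was present in 32 of 34 restored offspring, and withhold the map distance and marker-only certification of seed until those ears are scored.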